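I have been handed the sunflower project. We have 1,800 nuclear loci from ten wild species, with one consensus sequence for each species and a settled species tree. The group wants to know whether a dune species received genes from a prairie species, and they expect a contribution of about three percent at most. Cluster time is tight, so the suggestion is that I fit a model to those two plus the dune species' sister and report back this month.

First I will launch all ten species in bpp on the fixed tree, splitting the loci into random halves to cut cost and get replicates. With single sequences, a decisive signal of a few percent can appear or vanish as species and other gene-flow events enter the model, so the trio cannot settle this.

Next I need the major events elsewhere, including ancestral ones and those between sisters, which triplet summary tests miss. I will fit candidates in both directions with `thetamodel = linked-msci`.

Meanwhile I will run several triplets, plus five-species sets containing the lineages involved in those events. The five-species and full sets each get fitted with and without the events.

For each direction, I will give the introgression probability φ a uniform prior and calculate B ≈ 0.01/Posterior(φ<0.01), then repeat with 0.001. B above 100 supports the event, and B at or below 0.01 rejects it.

I will tabulate φ, intervals and B, and claim introgression only if support holds throughout. Disagreement means unresolved, since even the full run could be wrong.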